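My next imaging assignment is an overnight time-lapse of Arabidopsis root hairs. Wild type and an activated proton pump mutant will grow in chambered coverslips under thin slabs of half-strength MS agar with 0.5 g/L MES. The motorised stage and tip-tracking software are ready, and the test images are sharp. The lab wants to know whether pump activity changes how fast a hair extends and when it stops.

Nothing refreshes the medium under those slabs, so released acid will build up as it does on a plate. With so little MES, the mutant could lower the local pH enough to halt its hairs early. I would record that accurately and wrongly blame a direct action of the pump.

I will therefore cast half the slabs with 10 mM MES and leave half at 0.5 g/L, all starting at pH 5.7 with comparable potassium. Each genotype gets both kinds, using seedlings of one age. In each combination I will follow about ten hairs, spread over several seedlings, for eight to ten hours, recording speed, duration and final length. A brief movie would miss a hair that starts quickly but finishes short.

If the mutant falls behind only under the weak slabs, acidification is the likely explanation. I cannot assume a concentration used in plates is enough for such a small volume, so I will check pH beside roots in spare chambers.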